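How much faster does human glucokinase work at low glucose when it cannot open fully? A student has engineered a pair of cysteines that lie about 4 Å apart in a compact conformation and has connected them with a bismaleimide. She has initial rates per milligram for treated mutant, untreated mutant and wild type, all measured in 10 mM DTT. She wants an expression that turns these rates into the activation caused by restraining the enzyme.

A bulk rate sums the contributions of every molecule, including any that locked without reagent. Cysteines 4 Å apart can do this by forming a disulfide that may persist in 10 mM DTT, so expect locked behavior from the untreated sample.

Let unlocked enzyme have activity a and locked enzyme have activity Ra. Assume complete chemical crosslinking and equally effective locks. If a fraction f of untreated molecules contains the disulfide, the untreated and crosslinked rates are

U = (1 − f)a + fRa and C = Ra.

Their ratio is

Q = U/C = f + (1 − f)/R.

The apparent activation, 1/Q, therefore cannot exceed 1/f. With half the control locked, even an enormous activation looks at most twofold. Recovering R requires driving f toward zero.

Extra DTT can lower f while leaving the bismaleimide intact. If it also inhibits both samples by a common factor, that factor cancels in Q. This gives the procedure.

1. Make the reference by reducing thoroughly, removing reductant and crosslinking at once. Choose sampling times short enough for fully activated enzyme.

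2. Measure U, C and wild type at 0, 10, 25, 50, 100 and 150 mM fresh DTT. A drop in U alone suggests falling f, whereas a drop in all three suggests general inhibition.

3. Find the lowest concentration and incubation time that put Q on a low plateau. An untested starting point is 100 mM at pH 8 for 30–60 minutes at room temperature.

4. Maintain that concentration in both assays, or f may rise again. If this is impractical, obtain a from a matched single-cysteine variant, or from reduced and capped mutant after testing the cap on that variant.

5. Verify that f is near zero by acid-quenching an assay sample, alkylating it in denaturant, and using mass spectrometry. Then R = 1/Q.

The last check matters because a plateau does not prove full reduction, and this DTT resistance has been inferred from only one helicase.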